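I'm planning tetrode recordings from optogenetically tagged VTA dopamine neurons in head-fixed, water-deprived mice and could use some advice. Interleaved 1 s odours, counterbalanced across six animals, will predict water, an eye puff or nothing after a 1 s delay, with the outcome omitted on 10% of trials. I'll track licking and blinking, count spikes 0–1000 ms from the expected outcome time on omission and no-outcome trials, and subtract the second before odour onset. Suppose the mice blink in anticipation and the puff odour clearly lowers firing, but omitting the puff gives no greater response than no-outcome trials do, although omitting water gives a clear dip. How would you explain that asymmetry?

Your anticipatory blinking and cue suppression show that the mice learned the prediction, while the water omission dip shows that they can time an outcome and that you can detect its absence.

I would first consider whether the one-second window hides a brief burst, or averages it with lingering suppression. Roughly, an extra 5 spikes/s for 200 ms still adds one spike against a background of about five, so a substantial burst should survive averaging. Hiding it would require a closely matched dip. A small response could be missed, and the time course will show that, but a shifted window is unlikely to reveal a mirror image of the water response.

The puff also does more than deliver a punishment. It makes a noise and trains a protective blink, so by the expected time the mouse has already reduced its cost. For a thirsty animal, escaping that softened puff is probably worth much less than losing water. Valve sounds could mark omissions differently, but that matters only if your hardware treats the two outcomes differently.

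I would read the asymmetry as real under these conditions: the neurons register the predicted puff as negative, but its omission produces little positive prediction error. The likeliest reason is that relief from a mild, partly defended puff is small and weakly represented, particularly in a task offering water. This would not show that dopamine neurons never signal relief. Plot the omission responses in finer bins, then test whether a stronger puff or rarer water brings out an excitation.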